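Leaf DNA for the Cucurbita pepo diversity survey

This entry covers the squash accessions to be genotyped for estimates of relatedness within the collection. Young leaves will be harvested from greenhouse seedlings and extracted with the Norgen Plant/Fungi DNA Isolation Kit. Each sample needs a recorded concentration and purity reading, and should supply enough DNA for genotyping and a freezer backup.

1. Grind the leaves frozen and weigh out the usual amount. Consistent input makes yields comparable.
2. **Lyse at about 25°C for 10 minutes, in place of the kit's 65°C incubation.** This step matters most, because unheated squash lysates yield about three times as much DNA. Gels show no added degradation.
3. Complete the remaining steps as printed, since the gain needs no other change.
4. Quantify by fluorescence and log both absorbance ratios. Do not take an improved A260/A230 as proof of fewer contaminants, as extra DNA can lift it too.
5. Check before reusing this entry for another project. It also applies to young melon, watermelon and tomato leaves, which yield about 1.5-fold more DNA. Grasses and Qiagen DNeasy extractions should start at 65°C. Other crops, tissues and kits could gain or lose, so compare both temperatures on split powders first.
6. For this survey, write "25°C, 10 minutes" on every batch sheet and use it for all accessions.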